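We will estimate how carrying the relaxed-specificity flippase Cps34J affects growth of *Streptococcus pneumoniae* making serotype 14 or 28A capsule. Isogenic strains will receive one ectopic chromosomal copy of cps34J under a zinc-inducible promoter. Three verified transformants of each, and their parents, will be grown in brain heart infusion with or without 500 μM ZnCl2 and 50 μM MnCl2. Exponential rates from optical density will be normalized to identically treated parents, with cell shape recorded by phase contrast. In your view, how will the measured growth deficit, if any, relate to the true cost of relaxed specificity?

Optical density reports light scattering, so it follows biomass but also responds to swelling, chaining and lysis. A flippase that exports unfinished capsule units could strand the lipid carrier needed for wall synthesis, producing just those changes. Swollen cells could then hide some loss of division. That matters mainly if the shape defects are marked, which your phase contrast will reveal. In that case, add viable counts, allowing for chains.

If relaxed specificity cost nothing, could you still see a deficit? Zinc can slow pneumococci by interfering with manganese uptake, but the added manganese counters this, and identically treated parents account for what remains.

The other candidate is sickness from overproducing a membrane protein, which the parents do not control for. It would require enough protein to burden membrane insertion or integrity. One chromosomal copy under a zinc-inducible promoter usually gives moderate expression, so I would expect little burden, although it could matter for a deficit of only a few percent. It should also affect both isogenic backgrounds similarly, whereas a substrate-related cost can differ with capsule type. Expressing each strain's own flippase from the same locus would settle a small or uniform effect.

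I would expect the induced, parent-normalized deficit to be a reasonable estimate of the cost of relaxed specificity at that expression level, with the native flippase still present. Uninduced transformants should grow close to their parents. A serotype-dependent deficit with abnormal cell shapes would strengthen that reading, while no deficit would mean little cost under these conditions.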